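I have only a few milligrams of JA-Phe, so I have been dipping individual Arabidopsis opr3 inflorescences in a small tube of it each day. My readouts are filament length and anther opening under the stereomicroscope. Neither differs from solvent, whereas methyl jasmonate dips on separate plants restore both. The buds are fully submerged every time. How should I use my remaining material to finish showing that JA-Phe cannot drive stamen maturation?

Save your JA-Phe and first dip some inflorescences in equally concentrated JA-Ile. Wetting a closed bud need not expose its stamens, and this natural hormone can leave plants sterile where methyl jasmonate succeeds. Until it restores your two readouts, the JA-Phe result cannot be interpreted. A stronger dip may not help, and measuring compound in homogenised buds would not prove that it arrived where needed. The barrier is inferred, so test it by introducing JA-Ile beneath the sepals, with solvent-treated buds for comparison. Spend your remaining stock only on a route where JA-Ile consistently works.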